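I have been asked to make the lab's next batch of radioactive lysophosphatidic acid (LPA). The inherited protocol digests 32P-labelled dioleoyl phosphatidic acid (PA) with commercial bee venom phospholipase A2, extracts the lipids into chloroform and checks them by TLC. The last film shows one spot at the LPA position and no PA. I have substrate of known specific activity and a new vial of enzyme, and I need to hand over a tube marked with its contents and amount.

What can that film tell me? It shows only extracted molecules that still have their phosphate. Commercial bee venom enzyme can turn some LPA into monoglyceride, here monoolein. That would stay in my chloroform without a label, while the radioactive phosphate left in the water. I would see the same clean spot, so I cannot assume that all the missing PA is now LPA.

A contaminating phosphatase is the likely cause, though it was inferred rather than isolated. The evidence is qualitative and comes from a fluorescent ether-linked analogue, so I have no standard correction and must test this vial.

1. I will run a pilot time course beside a no-enzyme control. If we have PA labelled in the glycerol or sn-1 chain, I will include it to keep monoolein visible.

2. I will count the input and both phases. Keeping the aqueous layer is essential. Its counts could be stray LPA or free phosphate, so I will re-extract the LPA into butanol to tell them apart.

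3. I will calculate f = (digest phosphate counts − control phosphate counts) / input counts. If all the PA passed through LPA, each mole leaves 1 − f moles of LPA, f of monoolein and one of oleic acid, before extraction losses.

4. Neutral lipids bunch at the front of our usual plate, so I will run another in hexane/diethyl ether/acetic acid, about 60:40:1, with monoglyceride, diglyceride and fatty acid standards, and stain with primuline. Diglyceride would suggest that PA is losing phosphate too.

5. If monoolein builds up, I will try less time, less enzyme or a purer preparation. Where composition matters, I will isolate the LPA by preparative TLC and stain again.

6. I will divide the recovered LPA counts by the PA's decay-corrected specific activity, which the surviving LPA retains.

For now, the tube reads "crude LPA, with fatty acid and possibly monoglyceride". I can drop the last part if phosphate release and monoolein both prove negligible.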